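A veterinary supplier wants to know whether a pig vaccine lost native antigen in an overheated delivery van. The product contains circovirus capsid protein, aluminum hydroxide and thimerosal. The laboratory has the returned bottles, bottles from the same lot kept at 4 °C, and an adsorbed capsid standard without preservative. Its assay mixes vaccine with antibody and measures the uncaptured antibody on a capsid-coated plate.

**Question 1. Which material should define 100%, and why?**

Use the refrigerated bottles, because they match the returned ones in antigen, adjuvant, buffer and preservative. Thimerosal follows the free antibody onto the plate and can reduce the highest optical density (OD) and change the curve's steepness. The likely explanation is damage to the coating protein or antibody. Since paler wells indicate more antigen, the preservative-free standard could make spoiled bottles look acceptable. Dividing by the lot's release result would not reliably repair a difference in curve shape.

**Question 2. How do you get from bottles to a percentage?**

Select coating and antibody levels by checkerboard titration, and find a dilution step, about 1.5- to 2.2-fold, that spans the response. Examine unstressed curves with and without thimerosal before fixing any parameters.

Working with retained and returned bottles side by side, block each suspension 1:1 in casein containing 0.05% Tween-20 for one hour. Make identical serial dilutions, add antibody and rotate overnight at 4 °C. Centrifuge for three minutes at 1,600 × g, then assay the supernatants.

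Fit the retained material to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal capsid concentration. For the returned material, let only EC50 vary. The percentage left is 100 × retained EC50/returned EC50, so a doubled EC50 means that half remains.

**Question 3. What must hold before you report it?**

The returned bottles must follow the retained bottles' curve shape. Known dilutions should read within 80–120% of their expected values, with relative standard deviations of 20% or less. Establish the quantification limit too, since readings below roughly a quarter of nominal content may be unreliable. Support for this approach is limited to brief heating of other antigens on aluminum phosphate, so perform these checks on this product and run antigen-free placebo dilutions to look for interference.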